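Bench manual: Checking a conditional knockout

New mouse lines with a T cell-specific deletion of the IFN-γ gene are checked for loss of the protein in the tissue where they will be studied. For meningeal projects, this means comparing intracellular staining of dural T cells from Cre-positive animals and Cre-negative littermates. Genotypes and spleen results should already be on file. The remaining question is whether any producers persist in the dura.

Dural T cells are scarce and reportedly survive stimulation much better within the tissue than after digestion. Dissociating first may leave too few to reveal residual producers.

1. Incubate the whole dura with PMA, ionomycin and brefeldin A for four hours at 37°C, so cytokine accumulates before dissociation.
2. Afterwards, free the cells with collagenase D and DNase I for 30 minutes, then filter and stain.
3. On first use, compare viability and live cell counts against matched duras digested beforehand, because support for this order is limited to one laboratory's experience.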